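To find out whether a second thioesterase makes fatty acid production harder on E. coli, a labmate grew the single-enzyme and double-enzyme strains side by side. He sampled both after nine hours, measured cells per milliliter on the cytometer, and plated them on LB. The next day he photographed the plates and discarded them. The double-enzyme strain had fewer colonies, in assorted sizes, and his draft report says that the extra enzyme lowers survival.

The photographs cannot support that conclusion, because they show only the survivors that recovered quickly. Under product stress, colonies can keep emerging for roughly five days, and changing an enzyme can change the delay. The assorted sizes hint that more were coming. The double-enzyme strain might finish well ahead, or it might be both slow and poorly viable.

He should repeat the plating and save every dilution. After the first night at 37°C, he should dot the colonies, bag the plates against drying, and leave them at room temperature, dotting new arrivals each day. Five days is a sensible minimum to plan for, though it is not well established. The real endpoint comes when both strains have passed two days in a row with nothing new.

Using plates that end with about 30–300 colonies, he can then calculate culturable fraction = colonies / (mL plated × dilution fraction × total cells/mL). The revised report should give that value as its measure of survival and list days to plateau separately.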